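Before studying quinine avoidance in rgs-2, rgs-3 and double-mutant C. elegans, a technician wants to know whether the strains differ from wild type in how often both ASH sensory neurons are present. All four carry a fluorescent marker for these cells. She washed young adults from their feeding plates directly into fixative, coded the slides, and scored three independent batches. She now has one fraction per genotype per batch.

A reversal count reflects signaling at the moment of testing. Off food, RGS mutants shift from poor avoidance to hypersensitivity, with the double mutant shifting later, so behavioral comparisons need at least an hour's time course with wild type throughout.

These fractions arise differently. Each records cells present in animals fixed straight from food, so no deprivation-dependent response enters the count. One sampling time therefore suffices. Divide animals with both neurons by animals scored, subtract the wild-type fraction, and report each difference with a confidence interval that accounts for batch.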